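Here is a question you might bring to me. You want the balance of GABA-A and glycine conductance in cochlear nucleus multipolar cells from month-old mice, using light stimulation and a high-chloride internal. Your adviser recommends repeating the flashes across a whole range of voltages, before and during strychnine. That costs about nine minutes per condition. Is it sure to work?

Yes, for exposing a current that one voltage would hide. GABA-A can reverse 10–15 mV below glycine, and if you sit at its reversal, you miss it. Whether the final ratio is more accurate hasn't been tested here, and extra voltages won't repair poor dendritic clamp.

Labs don't all see the gap, so try five or so cells. Plot the strychnine-resistant and strychnine-sensitive currents against voltage, and see where each crosses zero. Judge the separation against error and drift without drugs. Unless the crossings clearly agree, spend the nine minutes and divide one slope by the other.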